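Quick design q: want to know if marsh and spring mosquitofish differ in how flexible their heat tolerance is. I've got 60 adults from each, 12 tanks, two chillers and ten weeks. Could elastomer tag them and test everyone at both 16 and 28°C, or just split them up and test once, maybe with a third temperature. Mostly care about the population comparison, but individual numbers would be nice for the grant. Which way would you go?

I'd split them and test once. Warm acclimation plus a CTmax trial may leave tolerance raised even after a month in the cold, shrinking apparent plasticity, and counterbalancing won't cancel that. It's uncertain in mosquitofish, but ten weeks leaves little time to wait it out.

- Run six tanks per temperature, each with five fish from each population, tagged and balanced by sex.
- Allow two weeks for settling and tagging, four for acclimation and one for testing and recovery.
- Test the population by temperature interaction, with tank as a random effect.

Put three cold tanks on each chiller so that one failure won't end the study. For the grant, gradually move just the 16°C fish to 28°C and retest in the last days of week ten. Call individual slopes preliminary, since two measurements can't separate plasticity from error or retesting effects.

Three temperatures are better if you expect a curved response.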